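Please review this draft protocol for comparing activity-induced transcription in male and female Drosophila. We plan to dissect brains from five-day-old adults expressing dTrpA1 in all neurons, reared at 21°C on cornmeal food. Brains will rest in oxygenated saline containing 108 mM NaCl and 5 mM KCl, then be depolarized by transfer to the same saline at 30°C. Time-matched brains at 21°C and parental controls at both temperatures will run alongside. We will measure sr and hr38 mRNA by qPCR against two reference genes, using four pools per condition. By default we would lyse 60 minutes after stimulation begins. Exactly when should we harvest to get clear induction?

I need a time when both transcripts have accumulated and neither has substantially decayed. dTrpA1 is largely closed at 21°C and opens well below 30°C, and an isolated brain will warm within seconds in prewarmed saline. Both hr38 and sr are immediate early genes whose mRNAs build up over tens of minutes. At 15 minutes I might catch little, while waiting several hours invites adaptation and tissue decline. An hour sits sensibly between these, even if it is not the exact peak for both.

The qPCR will report transcript abundance relative to the references, so I have to consider whether that could rise without dTrpA1-driven activity. Warming could induce a stress response or excite native thermosensitive neurons, but the parental controls at both temperatures measure that. Dissection could induce these genes too, but the rest period and time-matched 21°C brains account for it. Leaky channel activity would appear as a raised baseline against the parents. Two reference genes make a shifting denominator less likely, and any purely thermal shift would also occur in the controls.

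Could I get a flat result from responsive brains? The 5 mM KCl is an ordinary resting concentration, which is appropriate because the channel supplies the depolarization. I take the two listed salts as shorthand for standard calcium-containing fly saline. Oxygenated brains remain viable in that for well over an hour, and pan-neuronal expression means that severed sensory inputs should not prevent activation.

The sexes could differ somewhat in kinetics, but a common harvest time still gives a valid comparison of induction at that time, with each sex measured against its own controls. Four pools should resolve a severalfold response.

I see little risk of missing or misreading the induction with this design. I would go ahead as drafted and lyse 60 minutes after transfer to 30°C.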